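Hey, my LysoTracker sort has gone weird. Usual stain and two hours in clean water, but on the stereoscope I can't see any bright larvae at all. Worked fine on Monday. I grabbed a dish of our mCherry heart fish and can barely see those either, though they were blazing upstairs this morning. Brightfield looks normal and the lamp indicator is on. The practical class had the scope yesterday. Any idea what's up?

My bet is that the class changed something in the fluorescence light path, since your mCherry fish look dim too.

Put the mCherry dish back on and check that the red filter set is selected and clicked fully home. Then open the shutter and any fluorescence iris, remove neutral density filters, and turn up the excitation intensity. Send all the light to the eyepieces, switch off the brightfield base and darken the room.

You should see strong green or yellow light on a scrap of paper on the stage. If it's weak, reseat the light guide with the lamp off, then have the bulb's hours and alignment checked.

Once the hearts blaze again, recheck your larvae before restaining. If ten minutes doesn't fix it, sort upstairs while the stain is good.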